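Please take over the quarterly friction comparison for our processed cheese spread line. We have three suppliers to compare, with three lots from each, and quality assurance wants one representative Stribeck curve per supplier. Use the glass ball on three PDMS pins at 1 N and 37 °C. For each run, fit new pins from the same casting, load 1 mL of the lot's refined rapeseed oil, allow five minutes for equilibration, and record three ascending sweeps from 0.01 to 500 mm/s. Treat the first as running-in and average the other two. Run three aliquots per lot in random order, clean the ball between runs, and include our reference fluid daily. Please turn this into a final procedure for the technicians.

The sample here is refined rapeseed oil, so I don't have to worry about the things that would make the spread itself awkward, such as melting, emulsion breakdown or protein deposits. It should be Newtonian and fully liquid at 37 °C, and five minutes ought to warm 1 mL in a preheated holder. Appreciable oxidation during a run seems unlikely.

Could the PDMS swell and change the contact? Triglycerides are bulky and enter it only slightly, and every run gets new pins with the same exposure time. Using one casting limits differences in stiffness, while random order keeps the remaining pin variation from following a supplier. Cleaning the ball addresses carryover, and the daily reference should expose drift.

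I also wonder whether averaging could hide something. The first sweep absorbs most of the running-in, and the other two travel in the same direction, so I am not blending opposite sides of a hysteresis loop. The slowest points may be noisy, and the fastest may not reach full-film lubrication, but those limits apply to all suppliers. The curves may well overlap, which would be a credible result for such similar oils. The real replication is the three lots, and I see no reason to alter the method.

I'll issue it as it stands. Technicians will randomise the 27 runs and measure the reference fluid each day. For each run, they will clean the ball, fit three new pins from the same casting, load 1 mL of oil and equilibrate for five minutes at 37 °C. They will record three ascending sweeps from 0.01 to 500 mm/s at 1 N, discard the first and average the other two at each speed. Aliquots will then be averaged within lots, and lots within suppliers, giving quality assurance one friction-versus-speed curve per supplier with the standard deviation between lots.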